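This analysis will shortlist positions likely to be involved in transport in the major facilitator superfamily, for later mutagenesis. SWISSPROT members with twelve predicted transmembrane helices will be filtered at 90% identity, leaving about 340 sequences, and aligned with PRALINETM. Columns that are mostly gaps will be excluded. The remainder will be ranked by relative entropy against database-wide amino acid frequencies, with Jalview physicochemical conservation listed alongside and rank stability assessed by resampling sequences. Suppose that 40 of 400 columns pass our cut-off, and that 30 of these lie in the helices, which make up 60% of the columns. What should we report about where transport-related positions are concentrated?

Helices would supply 75% of the hits, against 60% expected, which is 30 columns instead of 24. That excess of six is only about two standard deviations above chance, even treating neighbouring columns as independent, so a modest scoring bias could account for it.

Our background introduces such a bias. Database-wide frequencies mostly reflect soluble proteins, so a column that varies freely among leucine, isoleucine, valine, phenylalanine, alanine and methionine can score roughly 1.4 bits simply for being hydrophobic. In a superfamily this divergent, where few columns are nearly invariant, that could readily lift six lipid-facing positions over the cut-off. Jalview conservation also rewards shared hydrophobicity, so its agreement would not be independent support. Resampling would reproduce the bias and make those ranks look stable.

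We will therefore rescore helix and loop columns against separate backgrounds drawn from the corresponding regions of membrane proteins, and map the surviving hits onto known structures. Conserved charged or polar residues facing the cavity, and motif residues at gating contacts, will take priority for mutagenesis, with surface expression measured to separate folding defects from transport defects.

From the present ranking, we should report only that 30 of 40 high-scoring columns lie in helices, a modest excess that membrane composition alone could explain. Transport-related positions may well be concentrated there, but this result does not show it.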